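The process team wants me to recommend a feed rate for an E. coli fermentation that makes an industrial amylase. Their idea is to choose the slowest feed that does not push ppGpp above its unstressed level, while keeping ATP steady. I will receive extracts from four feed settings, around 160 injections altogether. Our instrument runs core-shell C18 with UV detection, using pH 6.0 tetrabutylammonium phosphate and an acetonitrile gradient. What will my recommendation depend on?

Everything depends on distinguishing a small ppGpp rise from the basal level. Our assay typically cannot see basal ppGpp and separates induced ppGpp poorly, so I could approve a feed that starves the cells.

I therefore need a separate strong anion-exchange run, using about 5 OD600 units per sample. The conditions are a 4.6 × 150 mm, 5 µm column and isocratic 0.36 M NH4H2PO4 (pH 3.4) with 2.5% acetonitrile, at 1.5 mL/min, 26 °C and 252 nm. That also captures induced pppGpp. Retention shortens with age, so I will spike lysate with standards every 10–20 runs.

ATP can stay on C18. With E. coli extracts, ppGpp splits there after 30–50 runs on at least one core-shell type, long before its reported 250 or so. Routine washes with 50 mM EDTA at pH 8.0 restore the shape without a new column, although they do not make the alarmones quantifiable. I will confirm pH compatibility and run mostly water before and after each wash.

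I will choose the feed from anion-exchange ppGpp and washed-C18 ATP.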